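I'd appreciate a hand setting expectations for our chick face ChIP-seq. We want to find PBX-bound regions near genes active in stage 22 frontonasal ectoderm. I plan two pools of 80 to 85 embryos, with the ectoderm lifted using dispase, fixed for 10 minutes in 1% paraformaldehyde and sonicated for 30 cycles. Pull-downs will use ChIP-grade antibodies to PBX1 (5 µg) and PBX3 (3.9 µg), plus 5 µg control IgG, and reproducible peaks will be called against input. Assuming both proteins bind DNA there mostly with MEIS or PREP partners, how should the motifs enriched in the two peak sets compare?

Each pull-down differs from input by antibody capture as well as PBX occupancy. Input corrects for fragmentation and mapping biases, but nonspecific recovery of open chromatin need not cancel, and could make both peak sets look alike. To dominate, however, it would have to outnumber true sites reproducibly in both pools. With ChIP-grade antibodies and IgG to expose sticky regions, that is unlikely. It would also yield general promoter motifs rather than PBX composites centred on summits.

The two pull-downs also differ in antibody affinity and amount, so capture efficiency will not cancel between them. This can change peak numbers considerably, but 3.9 versus 5 µg cannot change sequence preference. Capture would have to be very poor to erase the leading motif, since a few hundred true sites usually suffice.

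The two sets should therefore show essentially the same leading motifs. PBX1 and PBX3 have nearly identical homeodomains and, by assumption, share partners. Both should be enriched for the PBX–PREP/MEIS composite TGATTGACAG and the MEIS/PREP site TGACAG, with differences mainly in enrichment strength and secondary rankings. Classical PBX–HOX motifs should be less prominent in this HOX-negative tissue.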